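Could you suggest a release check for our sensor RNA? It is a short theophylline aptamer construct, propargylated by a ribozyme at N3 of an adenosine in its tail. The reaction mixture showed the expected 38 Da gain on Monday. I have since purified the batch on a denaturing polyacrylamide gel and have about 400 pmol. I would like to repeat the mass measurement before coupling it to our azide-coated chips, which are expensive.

Plan for the purified batch to read 10 Da lighter than Monday's sample. N3-propargyladenosine takes up water and opens to a formamide (+56.03 Da), which loses its formyl group during gel purification to leave an aminoimidazole (+28.03 Da).

Measure the batch against unmodified aptamer and search at +38, +56 and +28, expecting essentially only the last. The alkyne survives this change. Confirm that by copper-catalysed clicking of a small portion with biotin azide. If you see +28 and the clicked band shifts on a gel, go ahead with the chips.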